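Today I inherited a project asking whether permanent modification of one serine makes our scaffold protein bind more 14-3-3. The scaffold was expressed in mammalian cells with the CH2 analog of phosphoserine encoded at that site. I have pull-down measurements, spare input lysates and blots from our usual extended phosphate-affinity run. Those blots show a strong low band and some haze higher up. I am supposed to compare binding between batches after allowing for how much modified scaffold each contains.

The comparison depends on the incorporated fraction, and I cannot trust these blots to supply it. That haze might be my modified scaffold. Although pKa reasoning predicts a modest Phos-tag shift, the phosphonate form can lag far behind even phosphoserine and spread out during an extended run. Undercounting it would inflate binding per modified molecule.

I'll rerun the inputs briefly, beginning with 8% Phos-tag, 25 mA and 100–120 minutes, and shorten that if the band smears. It is fine for serine and phosphoserine to stay together. Since this behavior is documented only narrowly, I'll include all three scaffold standards from E. coli. I also need a no-analog sample and wild-type scaffold from the same cells to reveal native phosphorylation.

After transferring the entire resolving gel, I'll identify the high, analog-dependent band matching its standard and calculate upper / (upper + lower). Tandem mass spectrometry should confirm the residue. Multiplying that fraction by total scaffold gives the modified input. Only then will I compare binding, using no-analog pull-downs to judge what the remaining scaffold contributes.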